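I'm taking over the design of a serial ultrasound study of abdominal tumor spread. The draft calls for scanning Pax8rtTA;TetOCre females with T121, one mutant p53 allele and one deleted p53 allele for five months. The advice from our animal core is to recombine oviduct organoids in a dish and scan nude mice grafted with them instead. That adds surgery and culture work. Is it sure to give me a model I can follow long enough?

If I keep the draft, I'll have almost nobody left to scan. These mice develop thymic overgrowth that compromises breathing, and nearly all die in about two months. Their thymic epithelium recombines without doxycycline even when the oviduct doesn't, which is the likely explanation. Abdominal scans would miss the trouble in the chest.

Will grafting avoid that? Yes. The hosts carry none of the transgenes, so their thymic tissue has nothing to recombine. The approach also works in practice, and grafts of this genotype can spread through the peritoneum. That doesn't promise metastases in every host or five months of survival, and it hasn't been tested against other workarounds. I also give up normal T cell immunity, which my imaging question doesn't require.

If I keep any intact transgenic mice for comparison, I'll watch their breathing and collect thymus from both treated and never-treated animals, alongside Cre-negative littermates. For the main study, I'll verify recombination in the organoids, implant them in the ovarian fat pad, and scan those hosts.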